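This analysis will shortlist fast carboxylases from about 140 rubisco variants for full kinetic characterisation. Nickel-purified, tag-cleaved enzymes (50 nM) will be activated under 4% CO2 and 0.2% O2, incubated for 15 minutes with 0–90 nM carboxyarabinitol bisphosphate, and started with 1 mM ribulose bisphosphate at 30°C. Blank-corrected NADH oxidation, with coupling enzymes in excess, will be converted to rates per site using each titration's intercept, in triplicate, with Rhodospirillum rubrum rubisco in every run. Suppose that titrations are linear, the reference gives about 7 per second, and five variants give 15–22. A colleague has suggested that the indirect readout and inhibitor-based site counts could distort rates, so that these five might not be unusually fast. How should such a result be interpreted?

The five variants should be read as fast carboxylases under these conditions, at roughly two to three times the reference rate, and all five should go forward to full kinetics.

For the colleague's concern to change that, the assay would have to overstate their activity, or undercount their sites, by twofold or more while leaving the reference correct. The readout offers no plausible route. Each carboxylation yields two molecules of 3-phosphoglycerate and oxidises two NADH, whichever rubisco is responsible. Background oxidation is subtracted, and the coupling enzymes are in excess. If they did become limiting, the fastest variants would look slower. Oxygenation also produces phosphoglycerate, but 4% CO2 and 0.2% O2 give a dissolved CO2 excess of roughly 500-fold, so its contribution is negligible even for a poorly selective enzyme.

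The site counts are similarly well protected. Carboxyarabinitol bisphosphate binds very tightly, one molecule per activated site, and linear titrations are what stoichiometric binding should give. A variant that bound it weakly or incompletely would need more inhibitor to lose activity, which would tend to curve the titration, inflate the site count and lower the calculated rate. That could hide a fast enzyme, but would not promote a slow one. Using the intercept also removes errors from protein concentration and inactive protein.

Finally, about 7 per second is a reasonable rate for R. rubrum rubisco at 30°C, which supports the absolute scale. Because it is included in every run, any shared calibration error cancels in the comparison, and ordinary triplicate scatter is far smaller than a two- to threefold difference.

The five will be reported at 15–22 per second per active site, alongside the reference. The planned characterisation will then establish their maximal turnover, CO2 affinity and CO2/O2 specificity.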